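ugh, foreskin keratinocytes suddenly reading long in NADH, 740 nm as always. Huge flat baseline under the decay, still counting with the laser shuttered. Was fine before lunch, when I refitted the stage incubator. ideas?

That sounds like stray light, probably from an incubator LED or a gap left by the refit. Counts with the laser shuttered aren't NADH, and the fit can mistake a flat background for a long lifetime.

Keep the shutter closed and watch the count rate. Turn off the room lights and monitor: if it drops, reseat the incubator and blackout cloth. Then unplug the incubator: an instant drop suggests an LED, which needs black foil tape. If covering it doesn't help, suspect electrical pickup and separate its cables and power from the detector's. A slow decline suggests a warm detector.

Once dark counts are normal, recheck a control dish at 37 °C. Refitting with a free offset may rescue the affected files, but reacquire any where background swamps the decay.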